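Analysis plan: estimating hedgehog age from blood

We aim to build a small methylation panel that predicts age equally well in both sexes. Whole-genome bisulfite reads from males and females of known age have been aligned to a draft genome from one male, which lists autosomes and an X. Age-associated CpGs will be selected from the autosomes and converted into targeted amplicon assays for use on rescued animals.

Before selecting markers, we will verify that females carry each region. Male assemblies can embed Y sequence in autosomes, so selecting by chromosome name could yield assays that fail in every female.

We will normalise each animal's coverage to its autosomal mean, retaining zeros, and calculate female:male depth in windows. Windows below about 0.3 will be withheld as candidate Y and checked by PCR for male specificity. Because some Y sequence exceeds that threshold, only windows near 1 will supply markers, and every final assay must amplify in both sexes.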